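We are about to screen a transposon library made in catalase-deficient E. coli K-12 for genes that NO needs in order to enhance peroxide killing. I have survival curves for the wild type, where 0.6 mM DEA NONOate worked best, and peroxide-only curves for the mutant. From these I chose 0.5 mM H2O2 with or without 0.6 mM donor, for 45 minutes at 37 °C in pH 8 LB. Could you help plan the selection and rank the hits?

Survival under NO and peroxide is the net result of opposing effects with different dose responses. Respiratory arrest, which promotes Fenton damage, is complete at about 0.03 mM donor. Catalase inhibition keeps increasing up to about 0.6 mM, which explains your wild-type optimum. NO also protects, and in your library that protection could cancel the respiratory effect at 0.6 mM. You would then be screening for loss of a phenotype that the starting strain barely shows.

1. Make 0.06 mM donor with 0.5 mM H2O2 your provisional selection. This change matters more than any ranking method.
2. Before using the library, test its parent at 0, 0.06, 0.15 and 0.6 mM donor, each with 0, 0.25, 0.5 and 0.75 mM H2O2. Use the screening flasks, because gas loss and pH affect exposure. If possible, locate the minimum dose that halts oxygen uptake and sample up to roughly five times that.
3. From the surviving fractions S, compute I = log10[S(both) / (S(donor) × S(H2O2))]. Plot it against donor and select a reproducibly negative condition. Expect one at 0.06–0.15 mM, with I returning toward zero at higher doses. Positive values indicate protection.
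4. Validate that condition with two controls in the catalase-deficient background. A fre deletion should lose nearly all sensitization. An ndh nuo double deletion should be hypersensitive to peroxide and protected by donor.
5. Split the library into untreated, donor, peroxide and combined arms. Estimate each gene's S as its fold change in read share multiplied by overall pool survival, then calculate I. Rank genes by how far their disruption raises I above that of neutral insertions, and retest them individually.

Abandon the search for remaining targets only if the entire pilot lacks sensitization. The suggested doses derive from a single background and medium, the basis of protection is unsettled, and hits at such high peroxide may not matter at physiological levels.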